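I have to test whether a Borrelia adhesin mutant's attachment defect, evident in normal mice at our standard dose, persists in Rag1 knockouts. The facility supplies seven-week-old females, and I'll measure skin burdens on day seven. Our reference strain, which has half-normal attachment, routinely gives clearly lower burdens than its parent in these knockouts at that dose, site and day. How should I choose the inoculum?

I needn't worry about the stray lymphocytes that some SCID mice develop, since Rag1 knockouts aren't leaky in that way.

What makes me pause is the thought of taking a familiar challenge into an easier host. If an outcome is already at its maximum, ability can fall a long way without moving it. Adhesin mutants can match their parents in immunodeficient mice, probably for that reason, and then get mislabelled as defective in immune evasion.

For that to happen, though, burden must be insensitive to a substantial loss of attachment. Our reference strain shows that even a halving registers under exactly my conditions, so there is no plateau to hide such a loss.

I'll use the standard dose, with about ten mice each for parent, mutant and complemented strain. I'll sample on day seven as planned and compare mean log burdens, with confidence intervals.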